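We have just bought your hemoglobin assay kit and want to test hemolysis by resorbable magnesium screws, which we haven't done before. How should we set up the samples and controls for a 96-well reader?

I'd incubate in tubes and transfer only the supernatants to the plate, since corroding magnesium releases hydrogen bubbles and debris. I don't know which kit you have, so follow its insert for volumes and wavelength, and check that it detects about 0.01 mg/mL hemoglobin.

Following ASTM F756, dilute citrated blood, usually pooled from three rabbits, to 10 mg/mL hemoglobin in PBS without calcium or magnesium. Use 3 cm² of screw surface per mL of PBS and one part diluted blood to seven parts PBS. Incubate triplicates for three hours at 37 °C, inverting gently every 30 minutes and venting the gas. Spin at 750 g for 15 minutes and assay in duplicate wells.

Include a blood and PBS blank, polyethylene as the negative control, water or 1% Triton X-100 for total lysis, and screws without blood to check interference. Percent hemolysis is 100 × (sample minus blank)/(total minus blank), after correcting for dilutions. Below 2% is nonhemolytic, 2 to 5% is slightly hemolytic, and above 5% is hemolytic.

Measure each supernatant's pH, because magnesium can overwhelm PBS and lyse cells through alkalinity alone. If readings are high, compare a screw extract before and after adjustment to pH 7.4, and report both. Spiking that extract with known hemoglobin will also reveal interference with the kit. If readings are low, consider a 24-hour set with its own controls, since continuing corrosion might cause later lysis. Report it separately, as the limits above are for short tests.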